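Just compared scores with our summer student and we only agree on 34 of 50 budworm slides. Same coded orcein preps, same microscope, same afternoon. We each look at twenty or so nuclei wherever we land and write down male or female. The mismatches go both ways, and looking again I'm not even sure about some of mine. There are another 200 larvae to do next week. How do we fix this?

Most likely you're choosing different nuclei and using different thresholds, since small nuclei and ordinary chromatin clumps cause errors both ways. Agree on a written rule before next week.

1. Review the 16 disputed slides together. If you agree when viewing the same nucleus, sampling is the problem. If not, it's your criteria, and if neither can decide, suspect the prep.
2. Prepare reference slides from larvae of the same instar sexed by their gonads, and photograph clear examples.
3. Scan along a fixed path, scoring only intact, unobscured Malpighian tubule nuclei of the size that reads best in your references. Require a distinct, dense body that stands out from the other granules.
4. Record positives out of 20. Try 12 or more for female, two or fewer for male, and uncertain in between, adjusting against your references.
5. Recode the 50 slides and score them independently, aiming for at least 47 matches.

If the preps are pale or thick, stain longer or spread less tissue. If even good preps from known females lack a clear body, sex the larvae by dissection, looking for the paired testes around the fifth abdominal segment. You could also try third instars, since in some tortricids the body becomes tiny or disappears in the large nuclei of late larvae.

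Next week, double-score every uncertain slide and a fifth of the rest, and keep spare fixed tubules for repeats.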